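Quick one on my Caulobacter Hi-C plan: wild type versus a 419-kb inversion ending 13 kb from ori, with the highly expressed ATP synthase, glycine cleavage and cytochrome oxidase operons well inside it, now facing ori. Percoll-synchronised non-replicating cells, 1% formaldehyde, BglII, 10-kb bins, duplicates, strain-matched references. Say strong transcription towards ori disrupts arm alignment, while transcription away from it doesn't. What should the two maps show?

I'll start with the sizes. The inversion spans about 42 bins, which is ample for seeing a change in arm alignment, even with only roughly one or two BglII sites per bin. The main parS sites lie about 8 kb from ori, so an endpoint at 13 kb should leave SMC loading in place. As rough rates, SMC travels tens of kilobases per minute and RNA polymerase a few, so SMC crosses the segment in around ten to twenty minutes and meets many oncoming polymerases at busy operons.

Could inversion silence those operons? They would have to lose much of their transcription to remove the obstacle. But they sit well inside the segment and carry their promoters with them, and non-replicating cells have no gene-dosage gradient. Modest changes from local supercoiling are plausible, but a shutdown is not, especially for ATP synthase in a growing strain. Under your premise, silence would also preserve alignment, so it could not mimic the predicted defect.

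I also wonder about the cold Percoll steps, which slow transcription. They slow SMC too, however, so I would not expect the arms to zip back together in the cold. Both strains should get the same brief recovery in warm medium, with fixation before replication begins.

I expect both maps to show a strong main diagonal. Wild type should also show the secondary diagonal, running perpendicular to it, from contacts between loci at similar distances from parS on opposite arms. In the inversion strain, that secondary diagonal should be markedly weakened or broken over the roughly 400 kb containing the reversed operons and the matching stretch of the other arm. The defect may extend farther out as fewer SMC complexes get through, although some distal alignment can remain. With strain-matched references, the main diagonal should stay continuous at the breakpoints.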